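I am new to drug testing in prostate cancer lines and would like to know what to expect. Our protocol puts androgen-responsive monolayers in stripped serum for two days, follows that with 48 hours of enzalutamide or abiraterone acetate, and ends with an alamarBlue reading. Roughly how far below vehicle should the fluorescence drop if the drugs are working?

Best answer: Expect it to go above vehicle, and further at higher doses, with little change in cell number. Under these conditions, both drugs appear to increase how much dye each cell reduces, while DNA and ATP stay flat or decline slightly. A working inhibitor can therefore look like a growth stimulant.

Make DNA content or direct counting your main endpoint. Measure it alongside ATP and alamarBlue in matched wells at each concentration, keeping the dye within its linear range. After subtracting blanks, divide each readout by its stripped-serum vehicle value. Then calculate R = relative fluorescence / relative DNA. If R repeatedly exceeds one, you have more reducing activity per unit DNA. Only a rise in DNA or counts supports growth.

Include drug-plus-dye wells without cells, but do not be reassured when they are clean, because this effect needs cells.

The observation rests on one laboratory's work in very few lines, so run a pilot to see how large it is in yours.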